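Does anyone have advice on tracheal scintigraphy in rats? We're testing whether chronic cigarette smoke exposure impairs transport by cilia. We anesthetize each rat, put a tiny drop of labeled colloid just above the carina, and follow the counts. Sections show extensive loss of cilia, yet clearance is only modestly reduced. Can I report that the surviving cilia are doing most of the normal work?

Your rats were breathing during the scan, and expiration pushes mucus mouthward. In mice, that can maintain around 80% of normal clearance without any ciliary beating. It takes over as cilia fail, so no constant correction works. Euthanize by injectable overdose, maintain 37°C, then immediately deposit tracer and scan. Compare initial slopes between exposed and unexposed rats handled identically. Results differ among labs and may not extend to rats, so first establish that healthy animals retain most clearance after death and that cilia-stripped ones lose nearly all of it.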